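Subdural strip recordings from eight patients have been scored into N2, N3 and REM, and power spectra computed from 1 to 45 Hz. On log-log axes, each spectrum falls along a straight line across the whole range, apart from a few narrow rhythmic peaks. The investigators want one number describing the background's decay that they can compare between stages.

Start by matching the model to the spectrum's shape. Background activity with a characteristic timescale gives approximately P(f) = 10^b/(k + f^χ), bending at k^(1/χ). When that bend lies within the fitted band, its movement changes a line's slope even at constant χ.

These spectra are straight throughout, so k is negligible beside f^χ. Taking logarithms leaves log10 P(f) = b − χ·log10 f, and the slope is simply −χ. Therefore exclude the peaks, fit the ordinary line, and compare its exponent across stages within patients.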